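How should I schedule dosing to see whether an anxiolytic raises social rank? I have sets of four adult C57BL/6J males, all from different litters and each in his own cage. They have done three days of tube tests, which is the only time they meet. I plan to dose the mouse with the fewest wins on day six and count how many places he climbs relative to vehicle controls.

Most people would add a few baseline days and trust repeated winning to fix the order. But strangers that meet only in a tube are likely to keep swapping places all week, so your lowest mouse could climb unaided. Brief contests probably reveal dominance without establishing it.

Build the hierarchy before dosing. Run a resident-intruder round robin under dim red light, with every pair spending 30 to 60 minutes together once in each member's cage. That takes twelve encounters over about six days. Keep the mice singly housed.

Time fleeing, avoidance, curling up and upright fending, and divide each mouse's defensive time by the pair's total. A larger share predicts lower rank. Don't rely on attacks or, in matched mice, weight.

Then run two tube round robins daily for at least seven days, reversing the order in the second. Dose only when ranks have held for four consecutive round robins and winners repeat more often than in simulated coin flips. Results from other labs are mixed, so verify this in every set.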